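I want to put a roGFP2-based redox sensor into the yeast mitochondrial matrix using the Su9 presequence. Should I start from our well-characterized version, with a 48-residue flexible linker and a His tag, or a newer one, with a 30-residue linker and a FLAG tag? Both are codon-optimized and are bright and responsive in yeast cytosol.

Poor expression is the usual fear, but both are already bright in your host. What neither has done is pass into an organelle, and an address can't guarantee passage for every cargo or cell state. In darkened leaf cells, a chloroplast membrane protein can stop short of its membrane, probably lacking a light-generated proton gradient. If your sensor stalled outside mitochondria, you would report cytosolic redox changes as matrix ones.

I'd start with the newer one. The related NADPH sensor NTRC–roGFP2 reaches human mitochondria and plant chloroplasts with a 30-residue linker, but not with 45, despite equal responsiveness. The mechanism is unknown, so for yours this is only a suspicion. Give both lengths the same tag and presequence, image them against a mitochondrial marker, and keep one that localizes and still responds. Explore length before changing the presequence or linker composition.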